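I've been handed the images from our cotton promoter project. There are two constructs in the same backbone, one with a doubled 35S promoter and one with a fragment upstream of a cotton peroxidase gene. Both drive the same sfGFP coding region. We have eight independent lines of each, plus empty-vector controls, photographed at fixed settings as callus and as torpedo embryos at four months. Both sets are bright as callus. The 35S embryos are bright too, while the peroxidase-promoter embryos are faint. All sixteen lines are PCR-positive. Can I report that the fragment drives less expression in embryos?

Before I attribute this to the promoter, is there another difference between the constructs that could explain it? Fluorescent proteins that look alike in cotton callus can part ways during embryogenesis. G3GFP goes pale while sfGFP and Clover hold up, even under an identical promoter. If the fragment had been driving a different green protein from the control, I couldn't separate the two effects.

But both constructs make sfGFP, and the 35S lines show that this very protein is bright in our embryos at this stage. A variant effect is ruled out, so there is no reason to reclone with other reporters. I'll do the normal promoter comparison.

1. I'll outline callus and embryos on the bright-field images, so that fluorescence doesn't influence which tissue I pick, and check the matching green images for saturation.

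2. I'll measure mean intensity within each outline and subtract the empty-vector mean for the same tissue.

3. I'll average the measurements within each line and stage. That gives eight replicates per construct, since embryos from one line share an insertion.

4. For every line, I'll divide the corrected embryo value by the corrected callus value. The 35S lines give me a benchmark that includes the optical differences between those tissues.

5. I'll plot all sixteen ratios and compare the two groups with a rank-sum test. Seeing each line will tell me whether the drop is general or comes from a couple of unusual insertion sites.

6. I'll prepare representative panels with identical display settings, including the empty vector.

If the numbers agree with what I see, I'll write that the fragment drives lower reporter expression in torpedo embryos than in callus, relative to doubled 35S. The straightforward reading is the right one here, and the images we already have are enough to support it.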